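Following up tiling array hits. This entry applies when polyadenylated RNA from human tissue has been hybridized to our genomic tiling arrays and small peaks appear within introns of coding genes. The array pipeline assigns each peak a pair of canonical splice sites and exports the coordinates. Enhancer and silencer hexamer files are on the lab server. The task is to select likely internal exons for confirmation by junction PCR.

These peaks lie in many different introns, each with its own background motif density. Counts within a peak partly reflect that background, while true exons tend to depart from it.

1. Retrieve the sense-strand candidate and 100 bases from each adjoining intron, even where no probes exist, because these provide the local baseline. Leave gaps of 20 bases upstream and 6 downstream, and clip 3 off both candidate ends, since splice signals skew composition.
2. For each motif file, mark matched bases in each piece separately. Count a base once so overlapping hits cannot inflate coverage.
3. Compute (E − F) / max(E, F), where E and F are the covered fractions of candidate and combined flanks. Use zero if both vanish. This is the essential step, because it removes credit for a favorable region.
4. Prioritize negative silencer and positive enhancer values, as pseudo-exons center on zero. The baseline matters most for silencers.
5. Compare antisense Alu hits with unspliced antisense Alu copies, because these repeats are low in silencers regardless of splicing.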